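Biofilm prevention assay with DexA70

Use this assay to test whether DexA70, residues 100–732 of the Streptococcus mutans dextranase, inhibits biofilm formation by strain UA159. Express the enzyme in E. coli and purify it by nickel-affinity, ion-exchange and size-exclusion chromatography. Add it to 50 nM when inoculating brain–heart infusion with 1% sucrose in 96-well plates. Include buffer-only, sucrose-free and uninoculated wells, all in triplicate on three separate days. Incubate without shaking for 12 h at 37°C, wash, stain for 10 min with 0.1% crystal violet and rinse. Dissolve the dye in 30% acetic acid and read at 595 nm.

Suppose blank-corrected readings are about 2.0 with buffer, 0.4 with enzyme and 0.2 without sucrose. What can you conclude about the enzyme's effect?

I see an 80% fall in staining, or about 89% of the sucrose-dependent part, since the enzyme removes 1.6 of the 1.8 units above the sucrose-free reading. If the reader compresses a little at 2.0, the true reduction is slightly larger.

I first wonder whether so little enzyme could keep up with glucan synthesis. Assuming 200 µL per well, I have 10 pmol of enzyme against about 6 µmol of sucrose, only part of which becomes glucan. At a rough one to ten cuts per second, that allows 0.04 to 0.4 µmol of cleavages an hour. A few internal cuts can greatly shorten a chain, so the capacity looks ample. Acid will accumulate and may slow the enzyme later, but it is present from inoculation, when cells and glucan are scarce.

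Could the preparation simply be suppressing growth? It would need to leave roughly fivefold fewer cells at 12 hours. With doubling times of around an hour, a typical hundredfold dilution reaches its plateau in seven or eight hours, so modest slowing would largely be hidden by the end. The dose is only about 3.5 µg/mL of the organism's own enzyme, which attacks α-1,6 glucan and has no evident way to damage peptidoglycan or membranes. Three purification steps make a potent contaminant unlikely, and the buffer is controlled. Crystal violet cannot itself establish viability, so I would measure growth in resuspended, unwashed wells before claiming it is unchanged, but I don't expect toxicity to explain this result.

I conclude that 50 nM DexA70 strongly inhibits sucrose-dependent biofilm formation by UA159, reducing attached, stainable biomass by about 80%, nearly to the sucrose-free level. Most likely it cuts the dextran-like glucans needed to build an adhesive matrix, so the cells wash away. Whether it removes established biofilm requires a separate experiment.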